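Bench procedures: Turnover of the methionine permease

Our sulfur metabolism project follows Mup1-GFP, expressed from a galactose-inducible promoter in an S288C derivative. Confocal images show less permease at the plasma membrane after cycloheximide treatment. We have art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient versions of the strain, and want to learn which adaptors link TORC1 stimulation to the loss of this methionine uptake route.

1. Pilot the deletion strains on both ammonium and proline. Proline alone is tempting because it keeps TORC1 low, but it can hide adaptor requirements. In Σ1278b, cycloheximide-induced Can1 endocytosis needs Bul1/2 on ammonium, yet proceeds without Art1 and Bul1/2 on proline. That bypass is unexplained and thinly documented, and S288C responds differently to ammonium, so Mup1 needs its own test.
2. Buffer both media to pH 6.1, using 10 mM ammonium sulfate for the ammonium cultures. Leave out methionine and other Mup1 substrates, complementing auxotrophies genetically, because transport itself can recruit an adaptor.
3. After induction, add 3% glucose for an hour. Check that Mup1 is at the surface, since a medium that already removes it is unsuitable.
4. Treat half of each culture with 50 µg/mL cycloheximide for three hours, keeping the remainder as a reference.
5. Draw ellipses just outside and inside each cell's membrane, and divide mean membrane intensity by mean internal intensity. Endocytosis lowers this ratio.
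6. Report requirements separately for each medium, because internalisation in every mutant on one cannot exclude those adaptors on the other.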